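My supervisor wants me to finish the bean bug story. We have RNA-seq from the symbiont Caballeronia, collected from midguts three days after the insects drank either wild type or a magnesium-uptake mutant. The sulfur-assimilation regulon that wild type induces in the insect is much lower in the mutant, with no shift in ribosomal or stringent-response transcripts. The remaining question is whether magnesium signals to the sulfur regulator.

RNA-seq describes the makeup of an RNA pool without showing whether anything is being made. Despite those steady transcripts, my mutant could be generally unresponsive. I have no evidence of that in insects, so I'll test it.

Both strains get an anhydrotetracycline-inducible reporter, which I'll induce in separate bugs soon after entry and on day three. Using vehicle controls, I'll compare responding fractions with wild type and plate for survival. Early induction that disappears only in the still-viable mutant indicates quiescence. If induction lasts, I can start asking about magnesium signaling.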